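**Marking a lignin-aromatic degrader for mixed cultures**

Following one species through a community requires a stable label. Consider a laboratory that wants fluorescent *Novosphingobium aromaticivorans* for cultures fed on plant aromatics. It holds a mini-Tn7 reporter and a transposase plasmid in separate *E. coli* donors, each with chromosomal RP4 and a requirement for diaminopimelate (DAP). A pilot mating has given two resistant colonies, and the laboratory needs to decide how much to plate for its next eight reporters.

Integrant recovery in some Alphaproteobacteria depends on a conjugal helper even when the donors are already equipped for transfer. Without one, *Novosphingobium* yields are erratic, and wild-type *Rhodobacter sphaeroides* may yield nothing. A small pilot is therefore a poor basis for scaling up.

Include a fourth strain, a DAP auxotroph bearing pEVS104. From washed suspensions at OD600 3, mix recipient, transposase donor, transposon donor and helper in volumes of 1,000, 200, 400 and 400 µL. Collect the cells at 4,000 × g and mate them on nonselective DAP agar for four hours at 30°C. Resuspend, then plate without DAP, both with and without antibiotic. Resistant CFU divided by total recipient CFU gives the frequency, and multiplying by recipients plated predicts the colony count. Check insertions by junction PCR.

In *R. sphaeroides*, expressing tnsABCD beforehand from a replicating pBBR1 plasmid, later cured by unselected growth, also improves recovery considerably. That benefit is unestablished in *Novosphingobium*. The helper effect itself is unexplained and lightly documented, so compare matings with and without it.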